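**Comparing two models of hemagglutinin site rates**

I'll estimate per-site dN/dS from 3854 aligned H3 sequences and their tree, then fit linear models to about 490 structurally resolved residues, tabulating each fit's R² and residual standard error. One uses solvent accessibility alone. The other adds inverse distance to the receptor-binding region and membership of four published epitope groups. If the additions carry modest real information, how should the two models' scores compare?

Let's picture what a hemagglutinin residue experiences. If buried, it must keep the protein folded. If exposed, it tolerates more change, and near the receptor-binding region it also meets antibodies. The protein flexes and later refolds in the endosome, so could one crystal structure describe the wrong state? Antibodies mainly meet the prefusion form, which is the usual structure, and any remaining mismatch affects the accessibility term in both models. It is unlikely to reverse their ranking.

We should also ask whether extra terms win automatically. The models are nested, so on the same residues R² cannot fall. However, five useless predictors would absorb only about 5/488, or 1%, of the unexplained variance. Residual standard error corrects for this through its degrees of freedom, which drop from 488 to 483, so modest real information should clear that small hurdle.

We therefore expect the larger model to have a somewhat higher R² and a slightly lower residual standard error. As a rough illustration, raising R² from 0.15 to 0.20 would lower the error by about 2.5%. Adjusted R² should rise too, while much of the variation among sites remains unexplained.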